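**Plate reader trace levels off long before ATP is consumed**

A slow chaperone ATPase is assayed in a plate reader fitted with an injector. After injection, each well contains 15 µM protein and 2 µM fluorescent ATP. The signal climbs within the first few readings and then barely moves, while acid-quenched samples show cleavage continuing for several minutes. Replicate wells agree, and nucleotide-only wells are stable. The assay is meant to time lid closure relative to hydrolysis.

Use a label whose diphosphate has a Kd well below the protein concentration in the well. Loosely held product returns to solution and loses its extra brightness. When closure limits cleavage and release, this loss keeps pace with any gain from closure and can erase or reverse it, even over minutes.

1. For each labeled diphosphate, plot the observed binding rate against concentration. The slope is kon. Obtain koff by displacement with plain ADP, and divide it by kon to get Kd. Use a faster mixer if necessary.
2. Calculate the bound fraction as [E]/([E] + Kd). At 15 µM protein, keeping 90% bound requires a Kd below about 1.7 µM.
3. Take the best-retained candidate that is hydrolyzed and binds several times faster than the following step. Keep protein as concentrated as practical and at least fivefold above nucleotide.
4. Inject diphosphate into parallel wells and look for matching endpoints.
5. If a slow phase now follows cleavage, repeat with ATPγS carrying that label. Persistence without appreciable hydrolysis supports movement before chemistry.

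If no candidate is retained, include release in the fit. A flat trace cannot exclude closure.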